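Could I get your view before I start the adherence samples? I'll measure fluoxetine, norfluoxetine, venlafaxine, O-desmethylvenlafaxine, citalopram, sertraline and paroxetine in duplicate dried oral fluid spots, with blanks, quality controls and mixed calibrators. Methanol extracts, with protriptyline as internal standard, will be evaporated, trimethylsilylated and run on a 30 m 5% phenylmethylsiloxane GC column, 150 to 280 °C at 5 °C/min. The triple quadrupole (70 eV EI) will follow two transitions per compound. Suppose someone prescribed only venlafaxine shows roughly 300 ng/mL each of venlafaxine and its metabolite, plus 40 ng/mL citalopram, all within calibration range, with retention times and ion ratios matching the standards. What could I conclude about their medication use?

You could conclude that they have recently taken venlafaxine and, with blanks and quality controls passing, that they have also taken citalopram or escitalopram, which isn't on their prescription list. Your column is achiral, so it can't distinguish those two.

The venlafaxine part is straightforward. Residue in the mouth could supply parent drug, but 300 ng/mL of O-desmethylvenlafaxine points to a dose that was absorbed and metabolized. With half-lives of roughly 5 and 11 hours, that suggests dosing within the last day or two. A single sample won't establish the dose or long-term regularity, especially as oral fluid levels of these basic drugs vary with salivary pH.

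For the citalopram, my first thought is whether venlafaxine could be masquerading as it. Venlafaxine, its metabolite and citalopram all have a dimethylamino group and give a dominant m/z 58 fragment under EI. But to be mistaken for citalopram, one would have to elute with it and give both transitions in the right ratio. On this column, with a slow 5 °C/min ramp, citalopram should elute well after both, and your mixed calibrators show that separation directly. A roughly eightfold excess of each, still within calibration range, won't bridge the gap. With matching retention time and ion ratio, I'd accept the identification. And 40 ng/mL is a plausible oral fluid concentration after real dosing, while carryover of that size would show in your blanks.

I'd report the sample as consistent with recent venlafaxine use, with citalopram/escitalopram also present at about 40 ng/mL. The result doesn't tell you why it is there. Citalopram's half-life is around 35 hours, so a recent switch would fit, as would a second prescriber or leftover tablets. Their clinician should hear about it and ask, since both drugs are serotonergic. The method is fit for this question, so go ahead with your samples.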